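"The band is normal, so the enzyme is fine." That reading can miss a real deficiency in patients with faulty mitochondrial ribosomes. Their cells may retain MT-CO2, the subunit routinely used to represent respiratory complex IV, while other subunits and activity drop. Having a part is an easier test to pass than having a working machine.

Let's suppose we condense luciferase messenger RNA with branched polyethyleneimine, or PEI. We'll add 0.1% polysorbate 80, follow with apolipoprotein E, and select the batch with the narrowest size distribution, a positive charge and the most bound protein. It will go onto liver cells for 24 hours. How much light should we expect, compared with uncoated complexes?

Notice that we are forecasting performance from an inventory of parts. Such forecasts run high, because the inventory stays the same when something downstream breaks. Our bound apolipoprotein is the MT-CO2 band, and delivery is the enzyme activity. If you predicted brighter cells and got dark ones, you might blame perfectly good RNA.

I suspect they will be darker, and my reason comes from siRNA polyplexes. There, polysorbate precoating can all but erase uptake, even as protein binding rises and size and charge remain respectable. The complexes possibly separate in medium. Messenger RNA is much longer, so we must check whether it behaves alike.

Compare uptake with and without polysorbate alone, using labelled RNA and trypan blue to quench whatever stays outside. For the working formulation, drop the surfactant and add the apolipoprotein directly, at 12.5 µg/mL for an hour. Select by uptake and light output, anticipating a small benefit with PEI and perhaps a bigger one with a hydrophobic polymer.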